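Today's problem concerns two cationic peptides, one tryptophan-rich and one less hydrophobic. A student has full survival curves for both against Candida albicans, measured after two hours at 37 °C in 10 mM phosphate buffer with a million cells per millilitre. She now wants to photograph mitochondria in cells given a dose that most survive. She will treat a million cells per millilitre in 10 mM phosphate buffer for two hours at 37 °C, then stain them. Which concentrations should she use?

Before you borrow a dose from a killing assay, ask what changes between that assay and the new experiment. Trouble comes when you move from a short exposure in low-salt buffer to a long one in growth medium. Salt may nearly disable one peptide while only weakening its relative. Meanwhile, fewer cells and a longer exposure work in the peptide's favour. One analogue may then need tens of times its buffer killing concentration while the other needs no increase, and you have to titrate each in the medium.

Now look at her plan. She is treating the cells in the same buffer, at the same density and temperature, for the same time. Her curves already describe the exposure she is about to use, so she can simply read the doses from them.

First, she chooses a survival level that fits the question, say about 80%. She uses the same target for both peptides so that the images are comparable.

Second, she finds the concentration giving that survival on each peptide's curve, interpolating between neighbouring points on a logarithmic concentration axis. She should use the curve itself, since a fixed fraction of the fully lethal dose gives different survival depending on the slope.

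Third, she prepares the cells as before and treats them at those concentrations, alongside a control that receives only the solvent.

Fourth, at two hours she plates a portion for colony counts and stains the rest, including a dye that reveals damaged membranes. That confirms the expected survival on the day and identifies leaky cells in the pictures.

Finally, she images all the samples with identical settings. She needs no allowance for salt and no pilot in RPMI. Whichever peptide was stronger in her survival assay should be stronger here too.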